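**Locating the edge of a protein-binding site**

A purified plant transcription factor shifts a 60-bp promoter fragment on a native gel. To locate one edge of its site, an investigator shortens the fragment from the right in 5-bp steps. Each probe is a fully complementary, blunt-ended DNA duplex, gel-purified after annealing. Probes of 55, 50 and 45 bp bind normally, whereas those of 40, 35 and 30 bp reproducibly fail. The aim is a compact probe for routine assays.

Dismissing these failures as folding artifacts would waste probes and cast doubt on a sound boundary. That suspicion belongs to single-stranded molecules such as structured RNA. There, partial removal of a dispensable hairpin can free a strand to mispair with the core. Several successive truncations may then fail although a deeper one, clearing the whole hairpin, would work.

The probes here are purified, fully paired duplexes. Each cut removes both strands together, and every remaining base keeps its partner. No loose strand exists to fold back onto the site, so the ordinary interpretation applies.

Measure the fraction bound, bound/(bound + free), over a range of protein concentrations, and identify the shortest probe whose affinity matches the original within experimental scatter. This places the right edge of the DNA needed for binding between positions 40 and 45. That requirement may include a few flanking base pairs as well as the recognition motif. Keep the end at 45, shorten from the left until binding falls, and verify the final probe with both ends trimmed.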